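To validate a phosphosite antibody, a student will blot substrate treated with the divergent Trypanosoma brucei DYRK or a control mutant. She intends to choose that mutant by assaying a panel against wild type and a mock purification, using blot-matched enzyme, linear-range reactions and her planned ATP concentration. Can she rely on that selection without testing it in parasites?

1. Is her selection enough? Yes. A well-expressed mutant near mock, with wild type far higher, is a sound in vitro control.

2. Why not simply take the β3 lysine-to-alanine mutant? It remains about half active on a generic substrate. If it phosphorylated her site too, a specific antibody could look nonspecific.

3. Would a parasite phenotype improve the choice? No. The lysine mutant dominantly imitates a knockout, while several much less active mutants do not. She should validate the antibody with the mutant her assay selects.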